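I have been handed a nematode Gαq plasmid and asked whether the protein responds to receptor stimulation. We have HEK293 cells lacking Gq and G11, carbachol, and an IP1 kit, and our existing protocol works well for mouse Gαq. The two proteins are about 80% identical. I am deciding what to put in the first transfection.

Simply swapping plasmids could make me report a dead protein when my conditions were at fault. Changing one thing at a time could reinforce that mistake, because RIC-8A and added M3 may each accomplish nothing yet be necessary together. Perhaps folding and coupling both limit the signal, though that is unproven. I will therefore include both with Gαq on day one. Since the evidence is slim and other groups' findings vary, I will also omit each and both, checking every carbachol curve against the same mixture without Gαq.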